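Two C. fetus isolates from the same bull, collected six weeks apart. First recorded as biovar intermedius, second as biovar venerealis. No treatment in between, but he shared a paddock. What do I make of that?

Most likely it's one persistent infection and the H2S test read differently. Check when the second strip was read, because slow intermedius strains can still be negative at the standard 72 hours, even with good growth. That reaction is all that separates the biovars, and a light inoculum, poor growth or different medium can also make intermedius appear negative.

- To check, retest both isolates together in one batch of cysteine medium with lead acetate strips, matched inocula, an uninoculated tube and controls of both biovars. Read at 72 hours and five days, counting blackening at either as intermedius. A few stay negative even then, so follow a negative with L-cysteine transporter PCR (714 bp for intermedius, 310 bp for venerealis). Confirm the subspecies by PCR and check the labels too.
- If the difference holds by PCR, he may have carried two strains all along, with a different one picked each time. Test five or so colonies from any primary growth you saved.
- A new infection is plausible if he served infected cows in that paddock. Shared grazing alone doesn't spread it, though mounting between bulls occasionally may.

If the source matters, sequence both genomes. Near-identical isolates support one infection, while distinct ones mean two strains but won't tell you when he acquired them. If the first isolate wasn't kept and the second still types as venerealis, record the biovar discrepancy as unresolved.

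Either way, both biovars cause bovine genital campylobacteriosis, and two positives six weeks apart make him a carrier. Keep him out of breeding, test the other bulls, review pregnancy rates in exposed cows, and discuss culling or treatment with the herd vet.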